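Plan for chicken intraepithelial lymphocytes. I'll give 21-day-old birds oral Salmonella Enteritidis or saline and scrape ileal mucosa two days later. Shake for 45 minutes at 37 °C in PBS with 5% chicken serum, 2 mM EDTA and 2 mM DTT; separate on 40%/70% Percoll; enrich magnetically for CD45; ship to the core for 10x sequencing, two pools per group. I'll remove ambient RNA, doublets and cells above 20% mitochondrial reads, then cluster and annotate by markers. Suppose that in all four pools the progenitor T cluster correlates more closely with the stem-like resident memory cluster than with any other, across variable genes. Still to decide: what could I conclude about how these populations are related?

My first thought is that 45 minutes at 37 °C, with DTT, will induce some immediate-early and stress genes. Could that pair these clusters? Every cluster gets the same treatment, without protease digestion, and a uniform response contributes little to variable genes. These two would have to respond unusually strongly, enough to outweigh differences in cytotoxic, proliferation and lineage genes. That is possible but unlikely, and I can check cheaply by recalculating without stress genes.

I also have to remember that marker annotation was developed largely in mice and humans, where labels rest on transfer and fate-mapping experiments. Chicken intraepithelial lymphocytes, rich in gamma-delta and innate-like cells, have much less of that support. Both labels probably draw on overlapping genes such as TCF7 and IL7R, so some resemblance is expected. This limits what the names mean, though a correlation across many variable genes still carries information. Two days is also too short to generate Salmonella-specific memory, and the saline pools show the same pairing.

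I would conclude that the progenitor cluster's closest transcriptional neighbour is the stem-like resident memory cluster, with or without infection, most likely because they share a real, relatively undifferentiated T cell programme. That fits a developmental relationship, but does not show that one produces the other, or in which direction. I would report them as closely related states with provisional names, and use shared T cell receptor clonotypes, with chicken-specific primers, or labelled-cell transfer to test ancestry.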